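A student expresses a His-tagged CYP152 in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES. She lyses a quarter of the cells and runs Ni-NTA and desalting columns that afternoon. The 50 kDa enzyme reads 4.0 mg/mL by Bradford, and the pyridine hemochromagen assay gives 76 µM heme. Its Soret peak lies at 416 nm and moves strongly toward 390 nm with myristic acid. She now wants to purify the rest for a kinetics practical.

**Question 1. When would same-day purification cost her active enzyme?**

It would do so if expression had outrun heme loading, which can leave about half of a CYP152 empty even in a supplemented culture. The remedy then is to incubate clarified lysate for 16 hours with 0.02 mg hemin per mg total protein before purification, bringing occupancy to roughly three quarters.

**Question 2. Do her measurements point to that problem?**

They do not. Dividing 4.0 g/L by 50,000 g/mol gives 80 µM enzyme, so occupancy is 76/80, or 95%. The heme assay also counts nonspecifically bound hemin, but the Soret position and strong substrate response support heme sitting in the active site.

**Question 3. How should she handle the remaining cells?**

She should purify them just as before, by lysing, clarifying, running Ni-NTA and desalting on the same day. They come from the same culture, so there is almost no empty enzyme to fill. An overnight hemin treatment would cost a day for little or no return.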